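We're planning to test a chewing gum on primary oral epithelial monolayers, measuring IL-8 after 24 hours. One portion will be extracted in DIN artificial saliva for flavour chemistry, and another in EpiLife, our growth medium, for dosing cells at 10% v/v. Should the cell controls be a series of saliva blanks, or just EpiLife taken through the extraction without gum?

With any extract, I ask whether the control liquid is a treatment in disguise, since its activity would be deducted from the product's. In flies, a supposedly inactive control toxin can itself dull behaviour, making the deficit from silencing neurons look smaller. Your plan resembles a known case: even salt-only saliva, at 5–20%, can multiply IL-8 up to about 15 times in viable oral monolayers and obscure a product's effect.

But that requires saliva to reach the cells, and all of yours goes to chemistry. The cultures receive their ordinary medium, with or without whatever leaves the gum, so saliva blanks would describe an exposure that no test well has. Take your second option. Process EpiLife without gum, add it at 10%, and compare the extract directly with that.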